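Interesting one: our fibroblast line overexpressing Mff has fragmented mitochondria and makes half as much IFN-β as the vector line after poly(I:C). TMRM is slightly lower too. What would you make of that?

My best guess is a real but possibly indirect dampening of MAVS signalling. Fragmentation and loss of membrane potential have both been linked to weaker antiviral responses, so the direction makes sense. However, heavy Mff overexpression can also stress mitochondria, and a twofold difference between two stable lines could come from poly(I:C) delivery or the lines' histories. I'm assuming you transfect it, since naked poly(I:C) mainly signals through TLR3, which doesn't use MAVS.

Another candidate is phosphorylation. Stably expressed Mff can become heavily phosphorylated at its AMPK site (S146, depending on isoform), which favours fission over MAVS signalling. Whether that suppresses interferon with endogenous Mff present is uncertain, so compare the ratio of phosphorylated to total Mff in both lines.

I wouldn't read much into the TMRM yet, because smaller or fewer mitochondria can look dimmer at the same potential. Repeat it at about 10 to 20 nM, normalise to mitochondrial mass and use FCCP to define background.

The most useful first experiment is a poly(I:C) dose response in both lines, measuring IFN-β mRNA and phospho-IRF3 at around 3 to 6 hours, alongside viability, MAVS protein and uptake of labelled poly(I:C). Reduced phospho-IRF3 with equal uptake points to signalling, whereas normal mRNA with less secreted protein points to cell number, translation or secretion. Add a STING agonist as a comparison. If that response is intact, the defect probably lies at or above MAVS, and if both fall, I'd suspect shared machinery or general cell health.

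To ask whether shape is responsible, make fresh pools with modest or inducible expression of wild-type Mff and a mutant that cannot recruit Drp1. If only wild type suppresses interferon, fission is a candidate, and Drp1 knockdown should then reverse it. If both do, think of a separate Mff function or outer membrane overload. If neither does at matched expression, the original line was probably the oddity. If phosphorylation was high, include non-phosphorylatable S146A and see whether it spares the response.

For now, I'd say that Mff overexpression is associated with lower IFN-β, and hold off attributing it to fragmentation.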